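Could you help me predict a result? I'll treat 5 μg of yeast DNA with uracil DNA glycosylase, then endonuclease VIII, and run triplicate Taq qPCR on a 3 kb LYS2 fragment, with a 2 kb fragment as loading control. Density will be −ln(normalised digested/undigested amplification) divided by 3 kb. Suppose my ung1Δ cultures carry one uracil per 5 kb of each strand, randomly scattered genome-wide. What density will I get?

I'll start with the target. One uracil per 5 kb is 0.2 per kb, so a 3 kb strand averages 0.6. If digestion breaks the strand at every uracil, the fraction still amplifiable is exp(−0.6), or 0.55. On its own, that would return the correct density.

Next I ask whether the loading control reports only loading. It comes from the same digested DNA, and the uracils are scattered genome-wide, so each 2 kb strand averages 0.4 and survives with probability exp(−0.4), or 0.67. Normalising therefore cancels much of the real signal along with any pipetting error. The ratio becomes 0.55/0.67, or 0.82, whose negative logarithm is 0.2. That represents only the 1 kb difference in length, yet the formula divides it by 3 kb.

I also wonder whether primer behaviour or the poorer efficiency of long PCR could distort the number. Each amplicon is compared with itself in undigested DNA, and Taq reads through uracil, so those differences largely cancel provided measured efficiencies are used to convert Ct values. The control's lost templates do not cancel, because they are lost only in the digested aliquot.

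I therefore expect you to get about 0.067 uracils per kb, or one per 15 kb, which is threefold too low. I would use a control of about 100 bp, giving roughly 0.19 per kb, or exactly 0.20 if you divide by 2.9 kb. With uniform uracil, you could also keep the present pair and divide by 1 kb, at some cost in precision.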